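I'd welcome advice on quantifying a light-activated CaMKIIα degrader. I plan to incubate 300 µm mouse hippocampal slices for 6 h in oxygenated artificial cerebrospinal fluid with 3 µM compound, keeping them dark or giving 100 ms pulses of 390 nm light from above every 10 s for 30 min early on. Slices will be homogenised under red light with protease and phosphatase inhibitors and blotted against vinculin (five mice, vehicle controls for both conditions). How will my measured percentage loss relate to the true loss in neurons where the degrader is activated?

Consider two neurons in your slice. One near the top receives 180 flashes, activating the degrader inside it, and then has hours to clear CaMKIIα. Another, 200 µm down, sees very little of each flash, because brain tissue strongly scatters and absorbs 390 nm light, with attenuation over roughly tens of micrometres. Repeated pulses can extend activation somewhat, but compound diffusing down from above is slowed by tissue binding and diluted by the bath. The deep neuron probably keeps most of its CaMKIIα, and homogenisation pools it with the responding one.

For that dilution to be negligible, activation would have to reach nearly the whole thickness, which is unlikely. Resynthesis after the pulses could also restore some protein, but CaMKIIα normally turns over in days, so this should matter much less.

Your blot will therefore probably underestimate the loss in activated neurons, possibly severalfold. Measured loss is approximately the local loss multiplied by the fraction of CaMKIIα in the activated tissue. As a rough illustration, 60% loss in the top 50 µm would read as 10%, and neither vinculin nor vehicle controls correct this. Report it as a whole-slice average. To estimate local loss, mark the lit face, resection fixed slices perpendicular to it, and compare immunostaining against depth with matched controls.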